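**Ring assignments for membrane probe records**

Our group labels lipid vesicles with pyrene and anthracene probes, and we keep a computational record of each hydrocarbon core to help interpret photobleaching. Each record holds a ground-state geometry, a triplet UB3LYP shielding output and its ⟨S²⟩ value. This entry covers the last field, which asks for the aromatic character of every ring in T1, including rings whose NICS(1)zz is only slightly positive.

The detail to notice is a slightly positive value supported only by UB3LYP. That functional places small acene triplets about 10–30 ppm higher than full π-space CASSCF does, so such a ring could well be nonaromatic. An ⟨S²⟩ of almost exactly 2 is no reason to skip these steps.

1. **Rerun the core with state-optimized CASSCF-GIAO if affordable.** Use Dalton, the stored geometry and the entire valence π space, to include nondynamic correlation. Anthracene's (14,14) space is feasible with 6-311G(d), while pyrene's (16,16) may not be.

2. **Record the state's symmetry and leading configurations.** Root numbers are unreliable because CASSCF can swap states.

3. **Extract −σzz at 1 Å above each ring center.** Set z perpendicular to the ring and take only the orbital term, which keeps the value comparable with ground-state records.

4. **Assign the label.** Clearly negative is aromatic, clearly positive is antiaromatic, and within a few ppm of zero is nonaromatic. Judge magnitudes against ground-state benzene, near −27 ppm.

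5. **Without CASSCF, always add UHF-GIAO.** It usually errs opposite to UB3LYP, exposing fragile labels. Match the geometry and basis so that only the method differs. Accept agreement, and log modest values of opposite sign as "probably nonaromatic", with both numbers. Do not treat them as bounds.

6. **Corroborate nonaromatic labels.** Look for isotropic NICS(0) and NICS(1) close to zero. Skip NICS(0)zz, since even nonaromatic rings can give large positive values. Map the isotropic shielding if still unsure, because strongly antiaromatic rings reveal themselves through deshielded centers and diminished bond shielding pushed to the outside.

7. **Store the numbers uncorrected.** The bias varies with size and is established only for a couple of acenes at unrelaxed geometries, so pyrene may differ. CASSCF also neglects dynamic correlation.

8. **Mark the field "T1 only".** Our probes fluoresce from singlets, and in small acenes ¹La is magnetically aromatic while ¹Lb is much more antiaromatic than the triplet.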